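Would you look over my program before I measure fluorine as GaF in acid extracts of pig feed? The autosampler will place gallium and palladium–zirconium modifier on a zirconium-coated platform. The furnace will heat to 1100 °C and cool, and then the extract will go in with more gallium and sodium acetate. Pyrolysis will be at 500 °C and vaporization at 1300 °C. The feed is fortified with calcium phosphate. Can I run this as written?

Yes, you can. Excess heat causes trouble in this assay when the sample is vaporized hotter than GaF requires. At 1600 °C you get no sensitivity beyond what 1300 °C provides, and in plain 0.1 mg/L fluoride solutions an otherwise harmless 200 mg/L of calcium takes away about a fifth of the recovery. Phosphate's high bias increases as well.

An 1100 °C stage ahead of a 500 °C pyrolysis might look like another case of overheating. However, your extract arrives after the furnace has cooled. Only gallium and modifier experience that stage, while the feed's fluoride, calcium and phosphate are still in the autosampler cup. There is no reason to lower it, and your vaporization temperature is already the one I would choose.

On the day, work in this order.

1. Make dilutions that put each extract near 0.1 mg/L fluoride. Leave one portion unspiked and add known amounts of fluoride to the others, keeping final volumes equal.
2. Condition the gallium and modifier on the platform at 1100 °C.
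3. Let the cooling stage finish, then dispense the extract, the second dose of gallium and the sodium acetate.
4. Pyrolyze at 500 °C, and record absorption at 211.248 nm during vaporization at 1300 °C.
5. Extend the blank-corrected standard addition line to the concentration axis, and multiply the magnitude of that intercept by your dilution factor. This allows for sensitivity changes that persist at 1300 °C, such as suppression by hydrochloric acid.
6. Check each extract's spectrum for phosphate bands, since the additions will not compensate for absorption overlapping the line.

The calcium phosphate fortification is no reason to raise the final temperature, either. Leave the 1100 °C pretreatment in place and run the program unchanged.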